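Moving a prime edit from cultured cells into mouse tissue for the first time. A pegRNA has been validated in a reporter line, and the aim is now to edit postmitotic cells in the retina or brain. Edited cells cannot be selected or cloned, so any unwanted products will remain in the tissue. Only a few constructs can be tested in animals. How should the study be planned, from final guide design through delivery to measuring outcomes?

I would use a split-intein PEmax in two AAVs, choose the guides in culture, and take only the best two designs into animals. Published systems such as v3em PE-AAV are a sensible starting point. If a base editor can make the change without harmful bystanders, consider that first.

Retest the pegRNA at the endogenous mouse locus, because reporters often overestimate editing. Compare several epegRNAs using the actual split editor, ideally finishing in primary neurons or retinal explants carrying the target allele. Silent changes that disrupt the PAM or evade mismatch repair often help, provided they leave splicing intact. Rank designs by product purity as well as efficiency. Take one forward without a second nick and one with PE3b if possible, reserving ordinary PE3 for when the gain justifies its indels. Avoid sustained MLH1dn expression.

PE3b limits indels by nicking mostly after editing, but its target must overlap the edit, and often no NGG PAM fits. Search the edited sequence for NAG too before settling for PE3, since SpCas9's weak recognition of it can be enough for a second nick. Favor guides where the edit creates the PAM or lies within about ten bases of it. A given NAG guide may be inactive, which also looks clean, so require it to beat the pegRNA alone in culture.

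Keep each genome within about 4.7 kb, including ITRs. For photoreceptors, inject about 1 µL of AAV8 or AAV5 subretinally, starting around 1 to 3 billion genomes per half, with a rhodopsin kinase promoter. For a defined brain region, inject 0.5 to 1 µL of AAV9 with a synapsin promoter, at roughly 5 billion genomes per half. Broad brain coverage calls for neonatal ventricular injection or intravenous PHP.eB, which requires a permissive strain such as C57BL/6.

Practice the injection with a fluorescent vector first. Then pilot two doses with four or five animals per group, including vehicle and nontargeting controls. Mix the halves equally and add a little nuclear GFP vector, so you can sort transduced nuclei.

At four to six weeks, sequence both bulk tissue and sorted nuclei, counting precise edits, indels and scaffold insertions separately. Good editing only in sorted nuclei points to limited coverage, while poor editing in both points to the guide or editor expression. For the winner, add a three-month cohort and assess off-target sites, large deletions, AAV integration, histology and function, treating each animal as one replicate.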